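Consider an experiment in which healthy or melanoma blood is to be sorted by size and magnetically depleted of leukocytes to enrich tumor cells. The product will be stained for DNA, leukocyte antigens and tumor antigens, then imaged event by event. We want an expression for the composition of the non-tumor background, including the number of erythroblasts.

Start with what each operation selects. Sorting keeps sufficiently large objects, depletion removes those bearing the targeted antigens, and the dye reveals DNA. None requires an intact cell.

The DNA-positive, tumor-marker-negative total is therefore

T = N + L + E + M + U,

where N is bare nuclei, L leukocytes, E erythroblasts, M megakaryocytes and U unassigned events.

Estimating erythroblasts as T − L overcounts them by N + M + U. That error is large: on the monolithic CTC-iChip, with a 3.8 µm cutoff and CD45/CD16/CD66b depletion, N is the biggest term, roughly T/2, and far exceeds E. Reading T − L as marker-negative tumor cells fails for the same reason.

Each class thus needs its own positive stain, with the other three absent. Measure N with concanavalin A, L with CD45/CD16, E with glycophorin A, and M with continuous CD41 plus matching brightfield morphology. Only U is obtained by subtraction.

Report N/T as its own fraction, and take the erythroblast number directly from the glycophorin A class.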